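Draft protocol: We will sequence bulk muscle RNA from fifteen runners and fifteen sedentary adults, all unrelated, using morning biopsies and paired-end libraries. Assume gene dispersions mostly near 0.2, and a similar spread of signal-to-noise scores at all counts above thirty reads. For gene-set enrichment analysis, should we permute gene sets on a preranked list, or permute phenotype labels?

Comments: Whenever a score has two sources, one can be mistaken for the other. Song playback makes finches hop, for example, and hopping switches on the very gene used to map hearing in their brains.

Read count can be such a source, provided that replicates are very alike. Abundant, changed genes then get extreme scores that label shuffling erases, and their sets look falsely enriched. At a dispersion of 0.2, however, differences between people swamp counting noise in all but scarce transcripts, as your level spread reflects. Take the second option, which also preserves correlations between genes.

1. Normalize the counts by median of ratios.
2. Rank all expressed genes by signal-to-noise ratio.
3. Run the usual 1,000 phenotype permutations, and report the sets with their false discovery rates.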